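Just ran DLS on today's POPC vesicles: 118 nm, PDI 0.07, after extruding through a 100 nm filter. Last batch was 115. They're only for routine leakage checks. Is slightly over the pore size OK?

Yes, that's normal for a 100 nm filter. Vesicles deform as they pass through the pores, and DLS reports an intensity-weighted size that favours the larger ones. A PDI of 0.07 means a narrow distribution, and 118 versus 115 nm is ordinary batch variation, so go ahead and use them.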